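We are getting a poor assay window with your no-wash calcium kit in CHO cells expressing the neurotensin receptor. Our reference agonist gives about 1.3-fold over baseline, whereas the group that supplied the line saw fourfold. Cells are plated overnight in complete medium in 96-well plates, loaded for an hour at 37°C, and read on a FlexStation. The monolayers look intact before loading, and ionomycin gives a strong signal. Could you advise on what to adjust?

The first thing to adjust is how the agonist is prepared, assuming your reference is neurotensin or a related peptide. Dilute peptide is readily lost on plates and tips, and can be degraded in residual serum. The strong ionomycin response suggests that loading and detection are working, although it does not test receptor signaling.

Prepare a fresh aliquot in HBSS with 20 mM HEPES and 0.1% protease-free BSA, using a low-binding compound plate. For neurotensin, run 10 pM to 1 µM final, allowing for dilution in the well. If high concentrations restore the window, your usual dose was effectively too low.

On the same plate, compare your current loading with wells where the medium is replaced by dye in serum-free assay buffer. Serum can raise background and blunt responses. Also compare with and without 2.5 mM probenecid, unless it is already included, because CHO cells export the dye. Try loading for 30 to 45 minutes at 37°C followed by 15 to 20 minutes at room temperature.

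Check the addition next. Start with 50 µL into 200 µL at a moderate dispense speed, recording 20 seconds of baseline and then every 1 to 2 seconds for 90 seconds, so you catch the brief peak. Inspect the monolayers after the read. A bare patch or an abrupt signal drop calls for slower, higher dispensing or poly-D-lysine plates. Include buffer-only wells to reveal addition artifacts.

The most useful control is 10 to 100 µM ATP, which activates endogenous P2Y receptors in CHO cells. A strong ATP response with a low neurotensin maximum points to reduced receptor expression. In that case, thaw an early passage and confirm the selection antibiotic. If both are weak, focus on loading and cell condition, aiming for a just-confluent monolayer.

Finally, ask the supplying group which dye, instrument and calculation they used, since background subtraction alone can substantially increase a reported fold change.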